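A treatment can take away the very marker that you rely on to score it. Consider axons deprived of growth factor. An actin stabiliser keeps their spectrin skeleton orderly in most places but strips spectrin from others, and nobody knows why. Look only at spectrin and you overlook those stretches, overrating the protection. You need an independent stain to tell you where the axon runs.

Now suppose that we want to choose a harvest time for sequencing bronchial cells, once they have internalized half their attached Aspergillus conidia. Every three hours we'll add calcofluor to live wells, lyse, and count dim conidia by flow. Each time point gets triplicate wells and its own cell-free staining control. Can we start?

Once again, we're assuming that the experiment leaves the marker alone, and if it doesn't, we'll misread whatever is unstained. For the drug, substitute the epithelium, and for spectrin, the stainable fungal wall. The reasoning carries over, though the mechanism needn't. We would declare uptake too early, and sequence cells that had engulfed almost nothing.

And it is known that conidia can stain weakly within three hours while still outside these cells, probably because their germination is checked. Controls without cells can't reveal that, even at matching times. So change the readout. Label the conidia first, fix at each time, and outline host membranes with fluorescent wheat germ agglutinin, five micrograms per millilitre for half an hour. Take confocal stacks through whole cells, and let the fully enclosed fraction tell you when, if ever, uptake reaches half.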